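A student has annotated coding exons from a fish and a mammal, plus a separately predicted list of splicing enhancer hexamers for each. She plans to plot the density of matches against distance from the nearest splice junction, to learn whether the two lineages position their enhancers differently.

Question 1. Why might using each animal's own list mislead her?

The species and the list change together, so either could explain a difference. The zebrafish RESCUE-ESE list, for example, is mainly C-rich and A-poor and favours amino acids depleted near junctions, even though zebrafish junction trends resemble those of mammals. It will probably flatten or invert enrichment.

Question 2. What should she check before scanning?

She should compare the bases of shared and species-specific motifs with coding sequence and verified enhancers, which are often A-rich. She should then regress amino acid frequencies on junction distance over codons 2 to 34. Finally, she should score each amino acid's codons across all hexamer frames as (observed − expected) / standard deviation, using random sets at genomic codon frequencies. Scores and slopes should have a negative rank correlation.

Question 3. What if one oddly composed list correlates positively?

Provided the species' slopes agree, she should retest common sets, such as shared and human motifs, and scan both animals with those that pass. She should report the doubtful motifs separately, since these indirect checks cannot establish whether they function.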